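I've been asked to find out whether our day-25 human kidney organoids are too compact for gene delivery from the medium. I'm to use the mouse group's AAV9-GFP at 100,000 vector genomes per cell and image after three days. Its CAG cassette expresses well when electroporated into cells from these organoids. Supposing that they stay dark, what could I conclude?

Promoter silencing is the obvious worry, but the electroporation shows that these cells can read the cassette.

What bothers me more is that one vehicle, borrowed from a different setting, is standing in for all delivery. A vehicle's performance often fails to carry over between settings, and a failure to enter cells looks much like a failure to reach them.

AAV9 earned its name in animals. It labels only a few percent of human renal epithelial cells even in a monolayer, where nothing is in its way. Receptor use may be the reason, though that is untested. So I should expect dark organoids however loose they are, and I might wrongly set everyone to growing smaller ones.

Darkness would tell me nothing about compactness until I had tried AAV6, which gives fluorescence across almost the whole organoid. That evidence is thin and rests on imaging, so I'll run AAV6, AAV2 and AAV9 with identical cassettes, plus an untransduced control. I'll count dissociated siblings, dose intact organoids at 100,000 genomes per cell, and measure live GFP-positive cells by flow at 72 hours. I'll also section some, and suspect penetration only if the best capsid leaves a bright rim around a dark core.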